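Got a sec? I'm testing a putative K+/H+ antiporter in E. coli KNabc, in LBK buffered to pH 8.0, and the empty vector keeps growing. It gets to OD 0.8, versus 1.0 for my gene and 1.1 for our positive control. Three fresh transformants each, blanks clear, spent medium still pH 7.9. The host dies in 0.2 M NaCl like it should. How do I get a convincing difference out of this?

Leave out the KCl and stay at pH 8.0. Your checks look sound, but the 87 mM KCl in LBK helps KNabc tolerate alkali, probably through its remaining transporters, so that vector growth is expected. Going to pH 8.5 instead can stop real positives too.

- Per litre, use 10 g tryptone, 5 g yeast extract and 100 mM HEPES brought to pH 8.0 with Tris base. The nutrients supply some potassium. Avoid KOH, and NaOH too, since stray sodium could make this a sodium rescue test. A Na+(Li+)-only antiporter controls for that.
- Check that all strains grow at pH 7.0 and that, of the controls, only the positive grows at 8.0. Trace cations vary between batches, so try small steps from pH 7.5 to 8.5 if needed. Pick the mildest condition that separates the controls, then test your gene there with three transformants on separate days.
- Preculture without KCl at pH 7.0, start at OD 0.01 to 0.02 and follow growth for a full 24 hours, since endpoints hide differences in lag and rate. Tenfold dilution spots can also reveal modest effects.
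- Keep LBK alongside, since a low-affinity transporter may need the potassium, and titrate any inducer if your clone lags without stress.

If no condition separates the controls, check that your positive control actually transports potassium. If it does, try 0.8 to 1.0 M KCl at pH 7.0 with osmotically matched sorbitol controls, or TO114, which lacks the same three antiporters but has been used for potassium sensitivity tests. Either way, measure exchange directly in everted vesicles by acridine orange dequenching with 10 to 50 mM sodium-free KCl, against empty-vector vesicles.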